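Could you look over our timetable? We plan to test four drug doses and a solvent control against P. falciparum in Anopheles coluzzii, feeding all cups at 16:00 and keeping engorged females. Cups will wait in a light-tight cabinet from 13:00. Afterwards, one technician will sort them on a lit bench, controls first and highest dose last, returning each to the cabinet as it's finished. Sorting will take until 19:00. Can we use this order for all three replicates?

Your handling order runs in step with dose. Whenever samples queue in treatment order, whatever they experience while waiting becomes a graded second treatment, and it can imitate a dose response. Repeating the order repeats the imitation.

In your queue, the graded exposure is light. Controls return to darkness promptly, while the highest dose sits out for hours. If that interval matters, the higher doses will lose oocysts for a reason unrelated to the drug, and you will overstate its potency.

I can't say how much it matters, because it isn't known whether the sensitive period falls before, during or after the meal, nor what the mechanism is. What is known is that A. coluzzii kept dark from a few hours before feeding until the next morning have greater oocyst prevalence and intensity than lit ones. A shared feeding hour and similar engorgement don't prevent this.

I would change the timetable so that every cup has the same light history. Keep your three dark hours, feed under foil, and return all cups to the cabinet together. Take them out singly for an equal, brief sorting period, in a fresh random order for each replicate. About 18 hours after the feed, move them all back to 12:12 at once.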